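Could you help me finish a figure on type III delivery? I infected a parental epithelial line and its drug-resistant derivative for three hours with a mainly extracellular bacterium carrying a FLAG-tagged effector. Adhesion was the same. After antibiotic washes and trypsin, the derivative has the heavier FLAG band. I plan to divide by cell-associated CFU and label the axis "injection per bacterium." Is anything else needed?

Yes, find out where the bacteria are. Even a mainly extracellular species may enter one line several times more readily, bringing effector that trypsin cannot reach. Your CFU denominator lumps those bacteria with the attached ones.

On matched slides, stain surface bacteria red, then fix, permeabilize, and stain all bacteria green. Tally green-only and red-labeled bacteria per cell separately. If the FLAG increase parallels the green-only increase, label the axis "cell-associated effector" and show uptake beside it. If green-only counts are similar or negligible, you can reasonably argue for greater injection.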